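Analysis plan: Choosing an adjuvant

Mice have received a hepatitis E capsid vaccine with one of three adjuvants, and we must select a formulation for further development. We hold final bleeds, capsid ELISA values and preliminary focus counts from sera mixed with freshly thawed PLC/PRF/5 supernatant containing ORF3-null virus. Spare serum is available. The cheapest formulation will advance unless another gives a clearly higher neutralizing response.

The preliminary counts will not inform selection. Despite lacking ORF3, virus from this cell line remains quasi-enveloped, so strong and weak sera can both look inactive. The cheapest adjuvant could therefore win by default.

We will repeat the measurements after exposing clarified stock to 1% sodium deoxycholate for 2 hours at 37°C and recovering it by ultrafiltration (50 kDa polyethersulfone, about 3,300 × g, 10 minutes).

Because support for this treatment comes from a single strain, our batch must meet three conditions. Processed virus-free medium must be nontoxic, with buffer exchanges if necessary. The RNA peak in iodixanol must be denser than that of mock-treated virus. Control sera, tested on both preparations, must show dose-dependent neutralization of treated virus by the positive alone.

After retitration, approximately 100 focus-forming units will be incubated with each fourfold serum dilution. We will compare log-transformed 50% titers between groups and report geometric mean ratios with confidence intervals. The resulting choice will rest on anti-capsid activity, and protection will require separate evidence.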